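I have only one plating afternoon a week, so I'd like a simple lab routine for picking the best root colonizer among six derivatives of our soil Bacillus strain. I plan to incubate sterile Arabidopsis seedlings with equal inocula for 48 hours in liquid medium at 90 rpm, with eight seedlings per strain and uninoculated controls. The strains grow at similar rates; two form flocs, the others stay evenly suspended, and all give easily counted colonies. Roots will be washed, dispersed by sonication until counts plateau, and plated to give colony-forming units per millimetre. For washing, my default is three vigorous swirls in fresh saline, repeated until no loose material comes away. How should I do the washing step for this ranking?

Let's see what could distort the ranking. Growth rates are similar, the colonies are countable, and sonicating to a plateau should stop a clump being counted as one cell. That leaves what the wash keeps on the root.

Swirling until clean makes sense for evenly suspended bacteria, where whatever comes away is leftover culture and whatever stays is attached. For four of your strains that's reasonable. For the two that floc, cells stick to each other, so much of their root population could be aggregates held on at a few points. Vigorous swirling could tear those off, and they'd look just like loose material. Your stopping rule would then prescribe more washing for precisely the strains that keep shedding. You could end up ranking resistance to washing, with a different dose for each strain.

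Do we need that force to remove free cells? Suppose a root carries 10 microlitres into 10 millilitres of saline. That's a thousandfold dilution per transfer, so three transfers make liquid carryover negligible even with imperfect mixing. Gentle rinsing is enough.

The opposite risk is that a floc merely snags in the root hairs and gets counted. Harder washing can't reliably separate that from real colonization, since it may remove both. But anything still on the root after shaking at 90 rpm and three transfers has some claim to count, and looking will help distinguish growth along the surface from a dangling clump without costing any plates.

So I'd give every seedling exactly three gentle, ten-second dips, each in 10 millilitres of fresh saline, and drop the repeat-until-clean rule. Leave adhering aggregates in place for sonication. As you measure root length, check under the microscope for snagged flocs, and if a strain's lead rests on those roots, don't call it the winner.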